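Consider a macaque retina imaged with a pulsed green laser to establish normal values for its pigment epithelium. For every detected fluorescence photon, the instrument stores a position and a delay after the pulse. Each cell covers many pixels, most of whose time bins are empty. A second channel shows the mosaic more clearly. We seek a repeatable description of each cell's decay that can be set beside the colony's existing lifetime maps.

Counts in each pixel and time bin are approximately Poisson. Independent Poisson counts add to give Poisson counts, so a cell's pixels can be combined into one histogram, h(t) = Σₚhₚ(t), with lower relative noise.

This requires raw counts belonging to one cell. Therefore, segment the clearer channel, confine smoothing to that segmentation image, and transfer the mask after aligning vessels and fluorescence patterns. Exclude truncated cells and one-pixel boundaries before summing.

Poisson statistics then motivate maximum likelihood. For histograms holding 300 photons or more, fit a decay proportional to a₁exp(−t/τ₁) + a₂exp(−t/τ₂), allowing for the instrument response. With a₁ + a₂ = 1, the mean is τm = a₁τ₁ + a₂τ₂.

Adding identical decays preserves their shape, so one might predict the same τm as a pixel kernel gives. However, fitting is nonlinear and can be biased at low counts. Late bins are the emptiest, so kernels may understate the slow tail. This is a plausible, unconfirmed reason why pooled lifetimes come out longer in dim retinal data. Existing kernel maps consequently cannot serve as cell-wise norms.

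Pooling also leaves amplitudes and decay times able to compensate for one another. They repeat poorly per cell and should be interpreted only as image averages. By contrast, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times the pulse frequency, are simple averages over photons. These phasor coordinates avoid that compensation and should carry single-cell comparisons.

Nothing here fixes the offset's size, and laboratories report inconsistent results. Measure it through paired analyses of the macaque recordings. Probe count dependence by random thinning to kernel levels, which should lower τm if the argument holds, and estimator dependence by Bayesian refitting.

Lastly, true cellular values should persist across scan directions, sessions, and a one-pixel mask displacement, but not a 90° rotation. Sample sizes must still account for variation between animals.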